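Why would a careful scientist change a method that seems to work? Chemists classify molecular rings by calculating their magnetic response. For some excited molecules, a common method gives overly antiaromatic values while passing its spin check. The cause is unknown, and the discrepancy emerges on switching methods.

Biochemists following the fusion of two vesicle populations can get reproducible fluorescence that changes greatly when they exchange the populations' labels, possibly through dye transfer or uneven fusion. These cases share a pattern: internal checks leave the decisive choice untouched.

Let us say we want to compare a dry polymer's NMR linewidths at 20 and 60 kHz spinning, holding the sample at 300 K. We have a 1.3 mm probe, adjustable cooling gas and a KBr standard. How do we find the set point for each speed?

Our thermometer corresponds to the calculation method or the labelling. If its error changes with conditions, we could get matching readings from unequal temperatures, and credit spinning with narrowing caused by warmth.

In this range, KBr's T1 and shift thermometers can be about 10 K apart, and T1 can magnify a span by half while following the set points. No cause is established, and results differ across laboratories, so we check ours.

At each speed, with its working gas flows, measure both at three set points, then run sealed methanol. Where a second method supports methanol's span within 1–2 K, interpolate on the methanol scale to reach 300 K.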